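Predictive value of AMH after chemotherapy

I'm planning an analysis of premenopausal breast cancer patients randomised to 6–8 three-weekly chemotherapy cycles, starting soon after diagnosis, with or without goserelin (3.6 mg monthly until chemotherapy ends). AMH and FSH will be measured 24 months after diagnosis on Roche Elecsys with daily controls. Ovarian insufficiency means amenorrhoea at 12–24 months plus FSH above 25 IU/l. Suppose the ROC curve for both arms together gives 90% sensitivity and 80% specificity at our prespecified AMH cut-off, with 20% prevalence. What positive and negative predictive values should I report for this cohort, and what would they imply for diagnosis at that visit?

If these predictive values proved misleading despite good daily controls, I would look at what assay controls cannot see, namely the women's hormonal state and how they were classified.

My first thought is goserelin, which suppresses FSH and menstruation and can lower AMH. To distort the pooled curve, that suppression would have to persist through much of the second year. But chemotherapy ends at roughly four to six months, and the monthly depot's effects wear off within a few months, whereas sampling comes about 18 months after the last dose. Any lasting ovarian protection would be a real difference in prevalence between arms, which doesn't invalidate pooling for this cohort.

I also wonder about tamoxifen, if prescribed, because it can cause amenorrhoea and lower FSH. Requiring raised FSH guards against counting drug-related amenorrhoea alone, and established ovarian failure usually puts FSH well above 25 IU/l, so I would expect it to affect mainly borderline cases.

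Per 100 women, I therefore count 20 with insufficiency, of whom 18 test positive and two negative, and 80 without, of whom 16 test positive and 64 negative.

I would report a positive predictive value of 53% (18/34) and a negative predictive value of 97% (64/66), at this cohort's 20% prevalence. At the 24-month visit, AMH above the cut-off makes insufficiency very unlikely. AMH below it gives only about even odds, so diagnosis still needs menstrual history and FSH.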